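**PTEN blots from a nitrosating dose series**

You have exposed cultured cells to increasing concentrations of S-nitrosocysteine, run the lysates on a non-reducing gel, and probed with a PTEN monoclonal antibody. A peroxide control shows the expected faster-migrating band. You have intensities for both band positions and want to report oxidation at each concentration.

Measure how much of the reduced band disappears. S-nitrosocysteine can oxidize PTEN into a form the antibody barely detects, so oxidized/(oxidized + reduced) can read low even when the peroxide control works. Divide the reduced band by its lane's total-protein stain, never by summed PTEN, to obtain R. Report percent loss as 100 × (1 − R_dose/R_untreated).

Then split each lysate among vehicle, 20 mM ascorbate, and 20 mM DTT. Recovery with DTT alone supports a disulfide, provided the ascorbate reduces a known S-nitrosothiol. The evidence comes from one antibody, so test yours this way.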